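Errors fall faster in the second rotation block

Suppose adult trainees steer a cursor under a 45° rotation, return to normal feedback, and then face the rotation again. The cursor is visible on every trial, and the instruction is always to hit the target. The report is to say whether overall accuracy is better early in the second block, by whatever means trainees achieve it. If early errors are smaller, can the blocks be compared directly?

Yes. Trouble arises when a faster rise on interleaved reach-straight trials is taken as evidence that implicit adaptation has improved. Your report concerns total accuracy on ordinary rotation trials, where the benefit of a second exposure is real. Better aiming, retained adaptation and any other learning all count toward that outcome, so their shares do not affect the answer. Average each trainee's angular error over the same early window in both blocks, run the usual paired comparison, and report the reduction as improved overall performance.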